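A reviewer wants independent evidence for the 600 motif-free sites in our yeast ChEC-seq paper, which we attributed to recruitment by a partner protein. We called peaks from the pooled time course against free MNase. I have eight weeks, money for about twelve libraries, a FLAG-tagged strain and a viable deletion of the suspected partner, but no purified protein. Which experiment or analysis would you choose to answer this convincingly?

I'd do spike-in normalized FLAG ChIP-seq with and without the partner. It tests occupancy independently of MNase and tests your recruitment model in the same experiment. Repeating ChEC in the deletion would leave the accessibility objection standing.

First, unpool your time course, which costs nothing, and call peaks from the sample nearest 30 seconds. Compare the 600 sites with motif-containing sites and with unbound promoters of similar accessibility, against time-matched free MNase. Early cleavage supports binding, whereas signal appearing only late may be nonspecific cutting of open DNA. Also ask whether they fall within about 250 bp of a strong motif site more often than random sites do. A fusion concentrated at real sites may cut nearby, which free MNase would not control for. Check for the partner's motif and published occupancy too, giving random sites the same search, and fix your site classes before seeing the ChIP.

Spend two weeks deleting the partner in the FLAG strain and checking by western that your factor's level is unchanged. Use the twelve libraries for three wild-type IPs, three deletion IPs, three untagged IPs and one pooled input per strain. The untagged control matters because highly expressed genes give spurious ChIP peaks. Start with 50 to 100 mL of mid-log culture and 1% formaldehyde for 15 minutes, adding a fixed 5 to 10% of FLAG-tagged S. pombe chromatin if you can borrow a strain. Otherwise, normalize to motif sites that qPCR shows are unaffected.

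Before making libraries, pilot by qPCR at a few sites from each class. If only motif sites enrich, add DSG before formaldehyde to capture indirect binding. Submit by week five, then analyze the sites as groups, since individual peaks may be weak. Keep those near strong sites separate, because ChIP signal spills over from neighbors. The convincing result is enrichment over untagged at isolated sites that drops in the deletion while motif sites hold. Loss at both suggests a general effect on your factor.

If ChIP fails even at motif sites, spend the libraries on short-digest ChEC instead, with the fusion and free MNase in both backgrounds in triplicate. That tests partner dependence while controlling for general accessibility, though it is less independent and cannot exclude cutting from a nearby site. Should only a subset of the 600 hold up, narrow the claim to those.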